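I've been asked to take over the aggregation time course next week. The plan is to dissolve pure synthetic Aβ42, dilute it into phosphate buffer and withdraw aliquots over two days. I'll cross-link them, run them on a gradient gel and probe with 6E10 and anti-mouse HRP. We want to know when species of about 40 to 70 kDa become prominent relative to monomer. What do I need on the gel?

That size range makes me pause, because I remember the band near 55 kDa on 6E10 blots of PS19 hippocampus. Those mice have human tau and no human APP, so the band can't be human Aβ. It is probably tau bound by 6E10, though it might be mouse IgG seen by the secondary. With brain from a mouse expressing human tau, I would leave it out until I had identified it.

But my tubes will hold synthetic peptide, buffer and cross-linker. There is no tau in them and no mouse IgG, so neither proposed source exists here. A tau-only lysate would tell me nothing, and discarding the 55 kDa region would throw away part of what I'm meant to measure.

I need only the ordinary things: a ladder, a buffer blank, a time-zero aliquot and equal peptide in each sample lane. I'll keep cross-linking constant and avoid saturated exposures. Then I'll plot the 40 to 70 kDa signal against time, relative to monomer, and count any 55 kDa band as Aβ with the rest.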